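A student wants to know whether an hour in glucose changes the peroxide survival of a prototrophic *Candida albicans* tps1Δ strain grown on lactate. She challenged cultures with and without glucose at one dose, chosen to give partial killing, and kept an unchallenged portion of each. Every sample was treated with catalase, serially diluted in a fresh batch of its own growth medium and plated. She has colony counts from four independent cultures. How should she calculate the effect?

Begin with how a colony arises. A culture holds N live cells per ml, a fraction S survives peroxide, and a fraction d of those survives dilution. Plating a volume v after an F-fold dilution gives:

Stressed colonies = N × S × d(stressed) × v / F.

Unstressed colonies = N × d(unstressed) × v / F.

Converting each count to colonies per ml and dividing leaves S × d(stressed) / d(unstressed).

That extra factor matters when tps1Δ cells pass through phosphate-buffered saline, where they can die within 20 minutes, apparently from hypoosmotic shock. Peroxide injury or glucose could alter the loss, so it need not cancel. Such an experiment needs repeating in a validated diluent, usually 1 M sorbitol.

These samples, however, were diluted in their own growth medium. They met no drop in osmotic strength, so both values of d can be taken as 1, and the ordinary ratio estimates S.

She should use her counts as they stand. For each culture, she divides survival with glucose by survival without it, then reports the geometric mean and its confidence interval. A ratio above 1 indicates protection.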